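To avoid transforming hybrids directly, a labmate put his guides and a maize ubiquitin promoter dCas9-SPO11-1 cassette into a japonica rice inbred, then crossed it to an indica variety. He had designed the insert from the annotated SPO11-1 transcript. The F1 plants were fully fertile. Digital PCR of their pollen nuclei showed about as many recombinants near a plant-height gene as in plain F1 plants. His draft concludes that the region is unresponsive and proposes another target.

That conclusion is premature, chiefly because nothing shows that the fusion functions. Copying the transcript removed the introns, and in rice this cDNA design is unlikely to substitute for native SPO11-1, however it reaches the hybrid. The good seed set is uninformative because the native gene is still present.

He should remake the cassette from genomic DNA and test it in homozygous spo11-1 mutants, regenerated from transformed callus of a heterozygote's seeds. The requirements are restored fertility relative to dCas9 alone and intact fusion in anthers, as a freed SPO11-1 fragment might rescue by itself. He can then select F1 plants from many events for protein, guide levels and binding.

His assay also needs a true negative. Pollen collected from each parent and mixed contains no real recombinants between the markers, yet may score a few per thousand. He should run it in parallel, deduct that rate from both F1 rates, and only then divide, carrying forward each count's uncertainty. Otherwise, any increase will look smaller than it is.

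The approach has not worked consistently across laboratories, so he should confirm any response in heterozygous progeny.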